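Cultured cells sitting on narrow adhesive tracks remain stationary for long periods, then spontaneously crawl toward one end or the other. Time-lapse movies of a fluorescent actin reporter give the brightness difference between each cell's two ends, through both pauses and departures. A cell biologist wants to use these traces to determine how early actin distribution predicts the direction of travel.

Assume the actin imbalance fluctuates, forgetting its past over a relaxation time τ, and a rare, independent trigger launches the cell only when one end is strongly favored.

Every departure then begins with a strong imbalance. Traced backward by a time t, that difference fades roughly as exp(−t/τ). Departure-aligned decoding consequently rises over a few τ, even if nearly all imbalances dissolve without consequence.

Measuring prediction requires counting those failures too. Sample past-only windows at fixed intervals throughout the pauses. Label them left, right or no departure within several horizons, preserving natural frequencies. On held-out movies, calculate information as log loss without actin minus log loss with actin, separately for direction and timing. Claim only horizons with a reliable gain.

An aligned curve needs a null that retains both the memory and the trigger, which permuted labels do not. Simulate fitted actin dynamics, randomly gating departures from polarized states at the observed departure rate, and decode identically. A matching ramp needs no early commitment.

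The argument is theoretical, so let the forward test show whether your cells are predictable.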